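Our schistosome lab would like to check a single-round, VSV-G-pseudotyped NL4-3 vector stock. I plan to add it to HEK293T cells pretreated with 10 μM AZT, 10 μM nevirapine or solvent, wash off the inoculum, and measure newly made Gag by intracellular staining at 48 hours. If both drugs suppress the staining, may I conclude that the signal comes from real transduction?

Yes. These drugs are misleading controls when provirus DNA is measured by PCR in intact schistosome larvae, where the signal persists despite treatment. You are measuring new viral protein in human cells, where both are established to block new infection and suppress that output.

Run replicate wells with the same vector dose and solvent concentration. Replace the drugs after washing so that inhibition continues until harvest. Include cells without vector to set the staining gate, and use a viability stain so that toxicity cannot pass for inhibition.

For each condition, subtract the no-vector background from the percentage of live cells positive for Gag. Divide each drug value by the solvent value to find the fraction remaining, which should be small. Staining that persists under both drugs would be a real reason to examine residual inoculum, antibody background or the drug stocks.

Go ahead with both inhibitors, and take drug-sensitive Gag production as evidence that the stock transduces these cells.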